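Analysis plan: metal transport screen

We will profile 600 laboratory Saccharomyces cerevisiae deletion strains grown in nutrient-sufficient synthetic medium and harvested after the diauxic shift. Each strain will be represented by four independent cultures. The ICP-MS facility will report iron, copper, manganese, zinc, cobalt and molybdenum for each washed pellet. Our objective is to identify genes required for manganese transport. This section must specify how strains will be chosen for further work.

Selecting on the transported metal can fail when the target is high-affinity iron uptake. With this medium and harvest time, those mutants can keep normal iron while gaining molybdenum. Our target is manganese transport, and loss of Smf1, Smf2 or Pmr1 clearly changes cellular Mn. We will therefore select on Mn itself.

1. We will distribute each strain's cultures across plates in randomized positions, so that a plate effect cannot pass for a genotype effect. Every plate will carry wild type, smf1Δ, smf2Δ and pmr1Δ controls, together with cell-free blanks.

2. At harvest we will record optical density as a measure of biomass. Cells will receive four washes in 1 μM EDTA at about pH 8 and four in deionized water to remove medium and loosely bound metal, and will then be digested in nitric acid.

3. We will quantify Mn against calibration standards, correct instrument drift with an internal standard and subtract the blanks. Cultures that fail to grow will be repeated.

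4. We will divide Mn by biomass, take logarithms and subtract the median of the library cultures on the same plate. Before scoring unknowns, we will check that the control mutants separate from wild type.

5. We will compare each strain's four values with the collection median using a two-sided t-test. Both directions matter, because impaired import lowers Mn, whereas impaired removal through the secretory pathway raises it.

6. We will apply the Benjamini–Hochberg procedure at a false discovery rate of 0.05 and rank significant strains by the size of their Mn change. The remaining elements will be reported to show whether a change is specific or part of a broad disturbance.

7. We will regrow the hits from fresh colonies and measure them again. Strains whose Mn change repeats will advance to complementation and manganese transport assays.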